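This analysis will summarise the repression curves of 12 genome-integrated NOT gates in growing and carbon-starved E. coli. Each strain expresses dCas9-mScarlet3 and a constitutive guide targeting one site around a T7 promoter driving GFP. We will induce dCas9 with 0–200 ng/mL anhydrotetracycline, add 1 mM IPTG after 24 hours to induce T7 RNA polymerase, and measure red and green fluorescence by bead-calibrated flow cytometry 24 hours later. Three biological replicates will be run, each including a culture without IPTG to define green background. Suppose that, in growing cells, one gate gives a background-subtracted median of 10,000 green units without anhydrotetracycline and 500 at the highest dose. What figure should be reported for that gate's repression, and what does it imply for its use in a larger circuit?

Let's follow a cell through this. It meets anhydrotetracycline, makes dCas9 and loads a guide that is already present. It has 24 hours to occupy the target before IPTG brings on T7 polymerase, so there is little old GFP to dilute away. Provided we keep the growing cultures diluted with inducers present, another day gives ample time for GFP to mature and settle. A short wait for the cytometer barely changes that stable signal.

Could the cell be dim simply because making dCas9-mScarlet3 ties up its ribosomes? That costs something, but burden alone would have to remove 95% of its GFP. Expression from an integrated construct is unlikely to do that in a cell that is still growing, and slower growth would partly offset it by reducing dilution. A modest contribution is plausible, and a non-targeting guide would measure it, but targeted repression is much the likelier explanation.

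Our cell may also make a little dCas9 without inducer, so 10,000 could be below its fully unrepressed output. That would matter if we claimed the maximum possible repression. Here we want the range the gate actually switches across, and any leak properly belongs in that figure.

So we divide 10,000 by 500 and report 20-fold repression, or 95%, between 0 and 200 ng/mL in growing cells. Background has already been subtracted, so we don't correct again. That is a useful NOT gate, with 5% residual output. It can drive a downstream stage whose switching region fits comfortably between the equivalents of 500 and 10,000 units, which we judge from the full response curves. If several gates share dCas9, we would need to regulate their guides individually, and the starved cells need their own figure.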